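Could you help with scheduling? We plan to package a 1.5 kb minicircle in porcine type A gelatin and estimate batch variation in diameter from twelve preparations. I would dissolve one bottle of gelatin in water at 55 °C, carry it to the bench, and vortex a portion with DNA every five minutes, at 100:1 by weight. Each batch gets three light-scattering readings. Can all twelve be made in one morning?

Before counting batches, notice that your stock will be cooling while you draw from it. When a polymer changes shape with temperature, samples assembled along a cooling curve can start from different material, even though it all comes from one bottle.

Your first portions will meet the DNA hot, and your last much cooler. With ordinary plasmids, mixing at 55 °C more than doubles the diameter and broadens the distribution, possibly because tight packing needs gelatin helices that melt above about 40 °C. If minicircles behave similarly, the early batches will be oversized, and you will report a temperature trend as poor reproducibility.

One morning is enough to estimate within-day variation, provided you cool the gelatin before starting. Dissolve it at 55 °C, then hold it and the DNA in a 37 °C bath, checking the liquid itself with a thermometer. For each batch, add 100 µg/mL DNA to an equal volume of 10 mg/mL gelatin and vortex at maximum speed for a minute. A few extra tubes mixed at 23 and 55 °C should show whether the minicircle shares the sensitivity. If you also want to try stabilizing the particles, book 140 minutes after assembly for four rounds of 30 minutes at 55 °C and 5 minutes on ice.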